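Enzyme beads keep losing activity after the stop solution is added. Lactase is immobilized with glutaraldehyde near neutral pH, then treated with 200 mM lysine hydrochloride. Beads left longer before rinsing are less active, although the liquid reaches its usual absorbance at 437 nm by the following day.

Check quenching speed before raising the dose. Lysine hydrochloride brings salt that may delay the reaction while leaving final color unchanged, so less could work faster. In bead-free process buffer at matched pH, record 437 nm time courses for 20, 50, 100, 150 and 200 mM. Include 50 mM supplemented with 150 mM NaCl, where a slowdown points to salt. Express readings as fractions of the next-day plateau common to the high doses, and adopt the dose leading at rinse time. Color can miss captured aldehyde, so verify with a direct assay.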